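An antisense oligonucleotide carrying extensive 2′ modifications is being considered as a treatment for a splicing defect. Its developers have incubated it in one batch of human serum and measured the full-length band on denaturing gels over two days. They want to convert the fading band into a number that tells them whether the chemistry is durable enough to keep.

Suppose cleavage occurs at a rate k = a × s, where a is the serum's nuclease activity and s is the oligonucleotide's susceptibility. The surviving fraction is exp(−kt), so the half-life is 0.693/(a × s). One curve cannot separate those two factors. For modified aptamers, changing the human serum can alter the half-life more than tenfold, enough to reverse a verdict based on fixed hours.

A reference in the same serum shares a. Dividing the candidate's half-life by the reference's cancels it, leaving s(reference)/s(candidate).

Therefore, choose an approved antisense oligonucleotide with similar chemistry. Incubate both under identical conditions at 37 °C in at least three separate sera that have not been heat-inactivated. Because a may be large, begin sampling at five minutes and continue through two days. If neither decays, seek a more active serum. Fit k and calculate each serum's ratio. A value of one or more in reactive serum, with sufficient lifetime in ordinary sera, supports keeping the chemistry.

This reasoning extends limited aptamer evidence, and sera contain mixtures of nucleases, so report the ratios separately and check whether they agree.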